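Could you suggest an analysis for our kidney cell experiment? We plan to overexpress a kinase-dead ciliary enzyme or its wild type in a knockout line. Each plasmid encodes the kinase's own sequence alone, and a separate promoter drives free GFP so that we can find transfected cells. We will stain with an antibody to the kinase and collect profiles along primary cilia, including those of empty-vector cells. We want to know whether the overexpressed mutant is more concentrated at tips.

Your usual comparison will do. Exchanging fluorescent tags matters when one is fused to an overproduced mutant, whose location can then depend on the label. Your GFP is a separate molecule, and the antibody detects untagged kinase, so there is no fusion to test.

Select green cells with similar kinase expression, image them with identical settings, and trace staining from base to tip. Use the empty-vector knockout cells to assess background, which sometimes marks tips. Compare tip-to-shaft ratios across independent transfections, and report the result for the overexpressed proteins. Keep your current plasmids.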